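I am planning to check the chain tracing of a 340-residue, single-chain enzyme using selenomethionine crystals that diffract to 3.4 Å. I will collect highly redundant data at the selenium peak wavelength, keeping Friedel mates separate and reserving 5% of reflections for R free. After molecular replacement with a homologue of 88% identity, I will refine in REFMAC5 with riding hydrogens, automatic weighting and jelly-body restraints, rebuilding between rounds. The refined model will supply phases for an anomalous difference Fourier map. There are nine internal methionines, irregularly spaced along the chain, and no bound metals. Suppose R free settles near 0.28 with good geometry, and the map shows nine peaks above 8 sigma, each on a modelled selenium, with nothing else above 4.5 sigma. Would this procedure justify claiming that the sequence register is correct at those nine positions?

The main question is whether phases from your model could put peaks on its seleniums even if they were misplaced. Model bias is serious in ordinary density maps at 3.4 Å, particularly after molecular replacement. Here, however, the coefficients are the measured differences between Friedel mates, which depend on where the anomalous scatterers really are. The phases come from the whole protein, to which any one selenium contributes little. A misplaced selenium would slightly degrade those phases, but it would not create the matching anomalous differences needed for an 8 sigma peak. The signal would still appear at the true site.

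That makes the rest of your map informative. A register error of one residue moves the alpha carbon about 3.8 Å and usually points the side chain elsewhere. You would expect a modelled selenium without a peak and a strong peak left unexplained nearby. You have nine sites, nine matches and nothing else above 4.5 sigma, a level that noise can reach somewhere in a map this size.

Could the peaks belong to something else, or to the wrong methionines? There are no bound metals, and sulfur scatters far too weakly at this wavelength to rival selenium. The irregular spacing means that a shifted sequence could hardly put another set of methionines on the same sites, and a homologue of 88% identity leaves little room for different connectivity. Riding hydrogens, weighting and jelly-body restraints affect the model and its phases, but they do not alter the measured differences. An R free of 0.28 with good geometry suggests adequate phases, although it could not establish the register by itself.

Yes, I would be confident in claiming the correct register at those nine positions, and I would run the procedure as planned. Recalculating phases with the seleniums omitted is very unlikely to change the answer. Keep the wording as you have it, because a loop between two methionines could still slip out of register and recover without moving either marker.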